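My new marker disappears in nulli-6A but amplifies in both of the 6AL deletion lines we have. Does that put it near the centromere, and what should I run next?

Not yet. The nullisomic result puts the marker on 6A, but both deletion lines still have the whole short arm, so it could be anywhere on 6AS. It could also be on 6AL between the centromere and the breakpoint of your larger deletion, which may be a long stretch.

Run the 6A ditelosomics next. Ditelo 6AL keeps the long arm and lacks the short one, so a marker absent there and present in ditelo 6AS is on the short arm. The reverse puts it on the long arm, and one ditelosomic is informative if you cannot get both. Include Chinese Spring, nulli-6A, both deletion lines and water, using about 50 ng of DNA and 30 to 35 cycles. Multiplex a control product of a different size from another chromosome, so that a failed reaction cannot pass for an absence.

While you wait for seed or DNA, BLAST the amplicon or primer sequences against the Chinese Spring reference at Ensembl Plants or GrainGenes. Compare the 6A, 6B and 6D hits to check that your primers fit the A copy best. This takes minutes and may give you both the arm and the position.

If the marker is on 6AS, move to deletion lines for that arm. If it is on 6AL, use lines with breakpoints closer to the centromere. Its bin lies between the breakpoints of the shortest remaining arm that amplifies and the longest that does not. If it amplifies in every 6AL line, report it as lying between the centromere and the most proximal breakpoint.

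Should the reference put it well beyond your breakpoints, check both stocks with several known distal markers spread along 6AL, since deletion lines can be mislabelled or rearranged and one marker can miss a retained fragment. Amplification in both ditelosomics would suggest copies on both arms or an impure stock. Linkage mapping is a useful fallback if the marker is polymorphic, although it resolves positions poorly near the centromere, where recombination is scarce.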